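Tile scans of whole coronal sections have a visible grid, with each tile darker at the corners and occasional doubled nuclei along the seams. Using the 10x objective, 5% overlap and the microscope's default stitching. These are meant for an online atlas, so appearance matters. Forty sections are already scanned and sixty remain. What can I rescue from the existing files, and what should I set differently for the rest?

You can probably rescue most of the forty, provided the individual tiles were saved. The dark corners are uneven illumination, which corrects well, while the doubled nuclei are alignment errors, made likelier by the small overlap.

For the existing scans, work on copies:

1. Export the unstitched tiles at full bit depth with their stage positions.
2. Correct shading with the BaSiC plugin in Fiji, estimating one profile per channel from a few hundred tiles taken with the same settings.
3. Restitch with Fiji's Grid/Collection Stitching, starting from the stage positions, with compute overlap, subpixel accuracy and linear blending enabled. Use the same positions for all channels.
4. Inspect the seams at full resolution and rescan sections that still show doubling. If you have only fused images, you can soften the grid, but doubled nuclei will need a rescan.

For the remaining sixty, change the acquisition:

1. Use 15% overlap, or 20% where tissue is sparse. Going from 5% to 15% adds about a quarter more tiles.
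2. Run the pixel size and camera-to-stage rotation calibration for the 10x objective. A similar offset at every seam points to this as the cause.
3. Record a shading reference. For brightfield, set Köhler illumination and use a blank part of the slide. For fluorescence, use a uniform fluorescent slide for each channel.
4. If the corners remain dark or distorted, crop to the central 70 to 80% of the camera field.
5. Fix exposure and any white balance, use a focus map, and always keep the raw tiles.

Take one section all the way to the atlas viewer before scanning the rest, checking it zoomed out with the contrast raised, where a residual grid shows best. Then put all hundred through the same processing so that the two batches match.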